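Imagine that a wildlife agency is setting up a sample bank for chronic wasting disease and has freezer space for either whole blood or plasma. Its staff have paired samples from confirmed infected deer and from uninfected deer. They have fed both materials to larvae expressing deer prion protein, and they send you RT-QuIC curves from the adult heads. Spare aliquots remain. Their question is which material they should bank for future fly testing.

You cannot rank the two materials from those curves. Feed these flies infected brain, and they develop seeding activity, climb poorly and die early. Feed them infected blood, and you get the poor climbing and early death without detectable seeding. Both materials could look useless on the plate while both were active in the fly. The banking decision has to rest on the phenotype.

So go back to the aliquots. Test each in PrP flies and in non-PrP flies carrying the same driver. Include buffer, and compare each infected material with its own uninfected counterpart, matching anticoagulant and storage. Your positive control must be blood from a confirmed case, because spiking blood with brain just tests brain again.

Dilute samples 1:100 in buffered saline and add 250 microlitres to food containing third-instar larvae. When adults emerge, give them clean food at 25 °C. Set up three vials of 15 mated females of the same age per condition. Tap them down, wait a fixed time and count those in fixed top and bottom zones. With N flies altogether, your index is (N + top − bottom)/(2N). Repeat as they age, and fit a slope for each vial. Count deaths three times a week, and use a log-rank test against the uninfected controls.

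What counts as a presumptive positive? The PrP flies must decline significantly faster than their matched controls, and the non-PrP flies must not. Shorter life supports the call. If neither genotype responds, write "not detected". If both suffer, controls fail, or climbing and survival disagree, repeat. Nobody has validated a cutoff, so set your slope difference and follow-up with known donors, then check them on a separate blinded panel.

For corroboration, feed homogenised heads from 40-day-old exposed flies to new PrP larvae. Only PrP heads should pass on the defect, which argues against leftover inoculum. Confirm positives in donor material too.

Now you can advise the agency to favour whichever material separates infected from uninfected donors more consistently. Tell them the advice is provisional, because the evidence comes from one collaboration and field accuracy is unknown.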